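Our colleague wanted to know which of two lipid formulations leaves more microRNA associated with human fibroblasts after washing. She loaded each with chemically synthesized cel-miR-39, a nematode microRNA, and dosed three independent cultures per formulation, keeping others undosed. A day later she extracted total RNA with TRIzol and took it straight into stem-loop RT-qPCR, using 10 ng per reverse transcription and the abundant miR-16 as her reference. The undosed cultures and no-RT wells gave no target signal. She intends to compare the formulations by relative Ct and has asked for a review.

Her approach is sound, and she can analyze the plate she has.

The question to ask of any stem-loop measurement on undigested total RNA is whether the sample contains DNA encoding the target's precursor. Such DNA survives extraction and can be counted as mature microRNA. Most of that signal depends on reverse transcription, so blank no-RT wells cannot exclude it. This matters particularly after transfection with an expression plasmid, and possibly for scarce microRNAs encoded in the sample's own genome. Those cases call for DNase treatment and a comparison with mock-treated aliquots.

Here, the target was chemically synthesized RNA. No plasmid was added, and the human genome does not encode cel-miR-39, so there is no precursor DNA to detect. The reference is abundant enough that its genomic copies should contribute very little. She has no reason to repeat the work with a digestion.

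She should finish in the usual way:

1. Confirm that technical replicates agree, and average their Ct values for each culture.
2. Check that miR-16 is steady across formulations, that both assays amplify with close to full efficiency, and that the samples fall within their linear range.
3. Calculate ΔCt = Ct(cel-miR-39) − Ct(miR-16) for every dosed culture.
4. Subtract the mean ΔCt of the first formulation from that of the second to obtain ΔΔCt. The undosed cultures cannot serve as the calibrator because they have no target signal.
5. Report 2^(−ΔΔCt) as the level with the second formulation relative to the first. Calculate the confidence interval on the Ct scale, treating cultures as the replicates, and then convert its limits.

The resulting ratio describes cell-associated cel-miR-39, which is what she set out to compare.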